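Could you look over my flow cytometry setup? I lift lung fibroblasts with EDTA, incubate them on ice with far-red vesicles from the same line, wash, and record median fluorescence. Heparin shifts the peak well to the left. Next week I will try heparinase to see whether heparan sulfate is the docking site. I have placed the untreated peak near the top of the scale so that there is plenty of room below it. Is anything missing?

Reset the detector voltage using a heparinase-treated pilot tube, and verify with calibration beads that the response is linear from about one tenth to five times your control signal. Your peak may move right. On fibroblasts, heparan sulfate can impede docking, and taking it off either the cell or the vesicle can increase binding roughly 2- to 2.5-fold. Your present setting would pile those events against the upper limit. The heparin shift offers no assurance, because heparin is more highly sulfated and less selective than the native chains.

Treat cells for an hour at 37°C with heparinases I and III, starting at 1.2 and 0.6 milliunits/mL, alongside a mock tube. Confirm removal by antibody staining before trusting the binding data. In a separate arm, digest vesicles overnight at room temperature with half those doses, repurify them and their mock by size exclusion, and equalize particle counts.

Subtract autofluorescence and test the log ratios of digested to mock medians in both directions across independent runs. A rightward shift supports a barrier. Findings differ among labs, and suspended cells may behave differently, so let your own tubes settle it.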